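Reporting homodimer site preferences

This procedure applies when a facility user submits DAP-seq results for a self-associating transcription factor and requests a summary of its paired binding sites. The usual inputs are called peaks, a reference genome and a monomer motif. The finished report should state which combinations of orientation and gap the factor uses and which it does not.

1. Tally consensus pairs against a background with matched monomer abundance, but leave tight or overlapping negatives open. At 0–1 bp, one half may change enough to conceal the leading dimeric site.

2. Before reporting absence, learn whole-site matrices with both halves free to differ from the monomer. Use long-insert SELEX and intact protein, since truncation can shift spacing.

3. Without SELEX, build matrices from words enriched at fixed offsets beside oriented monomer matches. Hold back peaks for validation, because this route is untested.

4. Scan at p = 0.00001 and divide peak hits by shuffled-peak hits. Above all, replace the altered half's informative bases and require a sharp fall in matches, because the normal half alone can create enrichment.

5. Ask whether each dimer improves precision–recall area over monomers for bound versus unbound windows. Improvement supports altered motifs, but its absence does not disqualify conventional ones.

6. Report both kinds, confirming dimer binding by gel shift against a single-site probe. Validate each protein individually, because relatives differ and the limited evidence comes from plant MYBs.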